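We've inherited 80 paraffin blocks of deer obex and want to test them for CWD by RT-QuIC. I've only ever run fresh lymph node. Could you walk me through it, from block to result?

Once dewaxed and rehydrated, the tissue runs much like lymph node. Check first whether it was treated with formic acid, which greatly reduces seeding, and pilot known positives, including weak ones, and ideally dozens of identically processed negatives before committing all 80.

1. Trim each block's face with a new blade, then collect about four 10 µm scrolls with another, to avoid prion carryover. Change gloves between blocks, decontaminate the holder, and intersperse negative blocks.
2. Dewax in 1 mL xylene two or three times, for 5 to 10 minutes each, pelleting between changes.
3. Wash through 100%, 95% and 70% ethanol, then PBS.
4. Weigh the pellet and bead homogenize at 10% in PBS.
5. Dilute in PBS with 0.1% SDS. Titrate the pilot from 10⁻² to 10⁻⁸ tissue, recutting any reactive negatives, and adopt the one dilution that best separates the groups. Start with 10⁻⁴ (1:1,000 of the homogenate), since stronger seed can make paraffin negatives react, though early infections may need more.
6. Seed quadruplicate wells with 2 µL into 98 µL of your usual mix, typically with 0.1 mg/mL truncated hamster PrP.
7. Run at 42°C with alternating minutes of shaking and rest for about 60 hours, setting the threshold and cutoff against paraffin negatives at your chosen dilution.
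8. Call at least two of four wells positive. Repeat single wells, and recut suspect blocks.

Fixed tissue remains infectious, so keep your prion precautions, and keep bleach away from solvent waste. Use immunohistochemistry for equivocal or formic acid treated blocks, and those reacting only with stronger seed. A negative obex doesn't exclude early CWD, since deer lymph nodes usually turn positive first.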